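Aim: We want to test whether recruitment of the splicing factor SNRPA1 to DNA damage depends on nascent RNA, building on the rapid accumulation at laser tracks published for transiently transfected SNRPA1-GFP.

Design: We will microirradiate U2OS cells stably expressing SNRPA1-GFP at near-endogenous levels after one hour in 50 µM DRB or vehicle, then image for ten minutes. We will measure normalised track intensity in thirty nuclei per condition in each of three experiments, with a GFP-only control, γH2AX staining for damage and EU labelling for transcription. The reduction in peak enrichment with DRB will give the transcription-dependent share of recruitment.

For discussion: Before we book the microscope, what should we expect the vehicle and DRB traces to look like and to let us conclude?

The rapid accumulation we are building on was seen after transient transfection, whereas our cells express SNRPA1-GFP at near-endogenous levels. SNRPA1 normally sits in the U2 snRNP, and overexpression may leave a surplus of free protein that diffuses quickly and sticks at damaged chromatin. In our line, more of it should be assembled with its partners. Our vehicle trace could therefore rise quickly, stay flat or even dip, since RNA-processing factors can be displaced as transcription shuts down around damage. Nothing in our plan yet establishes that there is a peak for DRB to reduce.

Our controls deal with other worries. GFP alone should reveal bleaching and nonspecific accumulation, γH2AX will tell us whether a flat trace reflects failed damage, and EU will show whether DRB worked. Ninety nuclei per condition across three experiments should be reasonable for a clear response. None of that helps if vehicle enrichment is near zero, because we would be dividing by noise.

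If recruitment needs spare protein, what will DRB do to the supply? An hour without new transcripts should leave U2 with much less to splice, releasing SNRPA1 that was previously occupied. The drug could therefore mimic overexpression. The real risk is that our traces come out in the opposite order to the one we planned for, with vehicle nearly flat and a stripe appearing only in DRB.

That is the outcome we should prepare for. Because DRB changes both the available protein and its possible binding sites, the difference between the peaks cannot give a transcription-dependent share. A stripe revealed by DRB would suggest that availability limits recruitment, without showing that RNA plays no part or that endogenous SNRPA1 normally accumulates.

We should drop the share calculation and book a short session to test availability, comparing vehicle, DRB and a splicing inhibitor in the stable line, with transiently transfected cells as the positive control. Stripes in every group except vehicle would support that explanation.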